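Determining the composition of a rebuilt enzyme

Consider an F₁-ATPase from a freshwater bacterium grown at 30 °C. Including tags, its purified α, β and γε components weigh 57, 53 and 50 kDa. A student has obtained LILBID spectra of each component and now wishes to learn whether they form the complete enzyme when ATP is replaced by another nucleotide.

The question must be answered for each ligand, because incorporating the third αβ pair appears to be the most easily disturbed step. AMP-PNP may give only two pairs where ADP and ATPγS give three, so no single analogue represents the rest.

First calculate M(n) = 50 + 110n, giving 160, 270 and 380 kDa. Mark charges one to five, together with the corresponding ε-free species.

Next, hold α, β and γε (3:3:1) at 4 °C for one hour with 2 mM MgCl₂ and 2 mM ATP, ADP, ATPγS or AMP-PNP. Include a sample lacking nucleotide. Desorb gently from ammonium acetate without diluting the magnesium or nucleotide.

Finally, assign the largest complex in each spectrum. A series ending at 270 kDa is informative only when the ATP sample reaches 380 kDa under matching conditions. Even then, it does not demonstrate a need for hydrolysis.

Support for this pattern is limited and laboratories differ, so confirm the outcome on a sizing column. It should not be extrapolated to preassembled F₁ or to thermophilic enzymes that assemble without nucleotide.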